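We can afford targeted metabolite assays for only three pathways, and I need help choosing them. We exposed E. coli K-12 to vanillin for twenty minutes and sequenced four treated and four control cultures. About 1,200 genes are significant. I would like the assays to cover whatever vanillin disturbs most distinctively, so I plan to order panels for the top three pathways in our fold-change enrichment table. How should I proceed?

Rebuild the shortlist before ordering. Fold changes partly reflect transcriptional plasticity (TP), a gene's general variability across conditions. Your budget could go to pathways that react to everything, while a normally steady biosynthetic pathway goes unmeasured.

Gather several hundred diverse public E. coli RNA-seq samples, normalize them, and remove short genes and poorly detected genes and samples. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.

Among your genes with adjusted P < 0.05, check whether absolute log2 fold change (LFC) rises with TP. If so, fit log10|LFC| against log10(TP), treating induced and repressed genes separately (span 0.5, degree 1). Rank by sign(LFC) × (10^e + 10^m), using each gene's residual e and its direction's mean fitted value m, and repeat the enrichment.

Choose panels from pathways that persist or newly appear at adjusted P < 0.1. Pathway-level validation of this adjustment is limited, so treat your assays as the test, and report Wald-ranked results too.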